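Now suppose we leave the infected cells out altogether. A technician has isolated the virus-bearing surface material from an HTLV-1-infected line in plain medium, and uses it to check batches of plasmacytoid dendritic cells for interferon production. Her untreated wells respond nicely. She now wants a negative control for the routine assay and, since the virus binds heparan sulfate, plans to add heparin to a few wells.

Virions in that material are still embedded in matrix, where a soluble competitor may never reach them. Heparin's long, charged chains may instead stick the matrix to the responding cells, so expect her negative control to give more interferon. The evidence is limited, so she should titrate heparin within each donor, alongside a soluble TLR7 agonist with and without heparin to check responsiveness. For inhibition, she should try the envelope's receptor-binding domain. If she cares about infectivity, she must measure that separately, because it need not follow interferon.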